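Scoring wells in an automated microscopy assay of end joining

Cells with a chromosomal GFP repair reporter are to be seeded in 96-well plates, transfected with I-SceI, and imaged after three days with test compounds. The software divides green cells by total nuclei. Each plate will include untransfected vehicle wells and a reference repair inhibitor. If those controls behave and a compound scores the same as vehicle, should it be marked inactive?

An automatic call of "inactive" could discard a real inhibitor. The software counts a green cell whatever made it green, so fluorescence caused by the compound can make up for repair events it prevented. Neither of your controls would reveal this, since neither contains the test compound.

Birabresib produces robust fluorescence without I-SceI in U251 EJ2-GFP cells. The effect is established only for that pairing, so determine directly whether your plates are affected:

1. Give each compound nuclease-free wells in each reporter line, alongside nuclease-free vehicle wells.
2. Use the assay concentration, the full three days, and the same imaging settings.
3. Compare the percentages of green cells, and weigh any increase against the signal that I-SceI normally induces.

Score a compound as usual when its background matches vehicle. When the increase is substantial on that scale, mark its imaging result as confounded and retest it by flow cytometry with pre-cut, non-replicating reporter plasmids, normalizing to a transfection marker and to parallel wild-type fluorescent protein plasmids under each treatment.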